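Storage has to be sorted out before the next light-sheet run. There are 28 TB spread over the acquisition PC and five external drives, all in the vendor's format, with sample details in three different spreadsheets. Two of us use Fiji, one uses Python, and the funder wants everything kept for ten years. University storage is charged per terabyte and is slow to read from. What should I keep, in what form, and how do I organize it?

I'd keep one losslessly compressed master of each worthwhile acquisition in the university archive, and work from a local RAID NAS on 10 Gb Ethernet. Ask about a cheaper cold tier and whether it's replicated. If it isn't, keep a second copy elsewhere.

Keep raw data behind publications, live projects and irreplaceable samples, plus calibrations, code, annotations and final results. Drop duplicates, failed runs and regenerable intermediates, after checking the funder's wording, which often covers only data supporting findings.

Use OME-Zarr, which opens in Python and in Fiji through MoBIE or the N5 plugins. Try bioformats2raw on one dataset first, expecting roughly twofold compression. Verify pixels, voxel sizes and tile positions, and export the vendor metadata before deleting anything. Archive each dataset as a zip with checksums, because millions of small files transfer painfully. If stitching or deconvolution needs the vendor format, archive compressed originals instead and convert only working copies.

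Merge the spreadsheets into one catalogue, with a row per acquisition giving its ID, sample, settings, location and retention date. Name folders by that ID, each holding raw and derived subfolders and a README.

Before the run, just copy off the acquisition PC, verify checksums and clear it. Back up the external drives next, as they may be your only copies, and convert afterwards.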